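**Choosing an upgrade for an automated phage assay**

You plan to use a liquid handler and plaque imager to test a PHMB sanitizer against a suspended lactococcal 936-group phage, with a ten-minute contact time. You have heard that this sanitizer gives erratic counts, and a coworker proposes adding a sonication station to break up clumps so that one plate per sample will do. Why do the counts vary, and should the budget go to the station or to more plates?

**Cause.** The cause hasn't been established. At 3% product, a PHMB sanitizer gathers concentrated, purified phages into clusters that look intact by electron microscopy. Such clustering may account for the counts, and if ten infectious phages made one plaque, kill would be overstated by a log. Another possibility is that PHMB escapes neutralization and suppresses plaques.

**Choice.** Spend the budget on plates. The station targets just one possible cause, whereas comparing times and dilutions can reveal unreliable counts whatever produces them.

**Procedure.**

1. Have the handler mix 10 µL lysate, 90 µL water and 100 µL 10% whey for 2 minutes, aiming for about 10⁷ plaque-forming units (PFU) per mL.
2. Dispense 800 µL sanitizer, at final strengths bracketing the label dose. Give the controls water.
3. Just before that addition, and 2, 10, 20 and 30 minutes afterward, move 20 µL into 980 µL neutralizer. Begin with M17 broth containing 3% Tween 80, 3% sodium thiosulfate, 0.3% L-cysteine and 0.3% L-histidine.
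4. Plate successive tenfold dilutions in double-layer agar, going beyond the first one you expect to be empty.
5. Export each plate's count without averaging across dilutions. Calculate PFU/mL = plaques × 50 ÷ (mL plated × dilution), entering the dilution as a fraction. Divide the pre-addition titer by five for the added volume.
6. In parallel, dispense equal amounts of phage into water and into sanitizer that is already neutralized. A clear shortfall in the latter means you should improve neutralization and repeat the run.
7. With neutralization confirmed, compare the treated titers across times and dilutions, using the water control's scatter as your yardstick.

**Reporting.** For consistent titers, give log₁₀(control titer ÷ treated titer) as a reduction in PFU. For titers that rebound or conflict, give only minimum survival, using the highest well-supported titer at ten minutes or later.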